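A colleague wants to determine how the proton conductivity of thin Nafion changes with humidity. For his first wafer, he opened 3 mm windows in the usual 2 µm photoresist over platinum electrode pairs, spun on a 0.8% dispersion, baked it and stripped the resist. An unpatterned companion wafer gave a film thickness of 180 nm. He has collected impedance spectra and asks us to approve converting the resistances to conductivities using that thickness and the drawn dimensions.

The conversion assumes whole pads of known cross-section, and this fabrication does not assure them. Although the resist was eleven times the dry coating, 180 nm divided by a solids volume fraction of 0.003 implies about 60 µm of dispersion. Such shallow windows probably stayed flooded late into drying, favouring a sheet that tears when stripped. Any lost area would read as low conductivity.

He should examine the existing pads, since thin resist is not proven to fail. For the next wafer, I recommend 15–20 µm resist so that each pad can separate in its own deep well. That advice comes from a single laboratory's experience and needs checking on a test piece.

He can coat with 5% Nafion diluted with five parts isopropanol, using 750–1000 rpm for 3–10 seconds, followed by a 20-minute convection cure at 120 °C. The test piece should establish stripping conditions and reveal any rims, bridges or lost pads. Conductivity should then be calculated from width and thickness measured on the pads themselves, because wells can retain more dispersion than the companion wafer.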